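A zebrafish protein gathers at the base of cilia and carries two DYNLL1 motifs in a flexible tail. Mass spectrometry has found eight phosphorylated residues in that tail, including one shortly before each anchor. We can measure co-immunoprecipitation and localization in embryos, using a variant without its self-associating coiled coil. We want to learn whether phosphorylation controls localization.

An alanine substitution removes both a possible phosphate and the original hydroxyl group. DYNLL1 holds roughly eight residues, so either loss can matter outside its three-residue anchor. Tandem motifs reinforce each other, so two mild defects compound. Without the coiled coil, the remaining binding may be insufficient.

It follows that the main mutant must spare each anchor, at least five preceding residues and a short downstream margin. Mutate the spared sites separately, singly and together, against parent and anchor-disabled controls. Then compare unphosphorylated wild-type and mutant fragments, where weaker binding cannot mean lost phosphate.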